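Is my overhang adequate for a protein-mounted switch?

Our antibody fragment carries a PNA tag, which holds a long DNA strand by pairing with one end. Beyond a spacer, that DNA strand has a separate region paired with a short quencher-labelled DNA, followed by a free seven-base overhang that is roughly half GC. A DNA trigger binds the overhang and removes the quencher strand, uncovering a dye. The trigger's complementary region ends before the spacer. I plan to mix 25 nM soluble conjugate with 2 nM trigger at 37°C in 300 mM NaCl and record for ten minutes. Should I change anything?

The trigger stops before the spacer, so it never has to break a PNA–DNA pair. Your toehold and the duplex it invades are both DNA, and the PNA simply attaches them to the protein.

It would matter if the trigger bound a PNA overhang and displaced DNA from that PNA. Under your conditions, such reactions keep gaining speed through ten toehold bases and still only approach 10⁵ M⁻¹s⁻¹. You would then want all ten bases and an initial recording of at least an hour. Here, standard DNA design is appropriate.

First, retain the seven bases. DNA toeholds usually reach their maximum rate, around 10⁶ M⁻¹s⁻¹, at about six bases. Use a folding program to confirm that the overhang and trigger remain accessible at 37°C.

Second, calculate the expected duration. Your conjugate concentration R greatly exceeds the trigger concentration, so 90% of the response takes about 2.3/(kR). At 25 nM, that is roughly a minute and a half. Ten minutes accommodates a severalfold slower reaction.

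Third, warm the solutions, take a baseline, and add the trigger. Collect a point every three to five seconds, and include a trigger-free control.

Fourth, determine the expected final brightness separately. Prepare conjugate without the quencher strand, and use it to make a standard containing 2 nM unquenched and 23 nM quenched material. This avoids heating your protein to obtain an endpoint.

Fifth, fit F(t) = F₀ + A[1 − exp(−k_obs·t)], with F₀ as the baseline and A as the amplitude. Divide k_obs by R to obtain k, then check that 50 nM conjugate doubles k_obs.

Finally, adjust the recording time to your measured rate, since sequence and the nearby protein can shift it somewhat. Nothing you describe calls for a redesign.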